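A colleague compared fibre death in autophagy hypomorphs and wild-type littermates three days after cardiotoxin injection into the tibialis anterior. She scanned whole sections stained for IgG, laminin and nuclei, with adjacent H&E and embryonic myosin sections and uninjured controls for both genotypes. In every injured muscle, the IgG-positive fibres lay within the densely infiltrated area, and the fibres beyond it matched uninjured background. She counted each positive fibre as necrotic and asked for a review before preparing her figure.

Her counting rule is appropriate. IgG counts can overstate death when uptake extends into fibres of normal size and shape, with peripheral nuclei and no surrounding infiltrate. Such fibres can be widespread in injured autophagy-attenuated muscle, and they apparently survive. Here, however, the positive fibres are confined to the infiltrated lesion in both genotypes. Because she scanned entire sections, no outer zone of uptake has been missed through her choice of fields. The genotype alone gives no reason to change the scoring.

She can finish the conventional analysis as follows.

1. Code the images so that the scorer cannot tell which genotype is which.
2. Set the IgG threshold from each genotype's uninjured controls, keeping staining and imaging conditions constant.
3. Use the laminin outlines to count all fibres in each section, applying one rule throughout for excluding folds and tears.
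4. Count the IgG-positive fibres as necrotic. Tally regenerating fibres separately with the help of the embryonic myosin sections.
5. Calculate percentage necrotic as 100 × necrotic fibres / all fibres in the section. If there are several sections from one mouse, average them.
6. Outline the infiltrated lesion and record its area. Divide the necrotic count by that area to obtain a density, which distinguishes a larger lesion from one more tightly packed with dead fibres.
7. Compare genotypes with the mouse as the experimental unit, showing each animal's value and the difference with its confidence interval.

The legend should describe the result as necrotic fibres present at day 3, since a higher value could reflect either more death or slower removal of debris. She needs neither a separate class of permeable survivors nor an extra cohort to follow their fate, and can go ahead with the figure.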